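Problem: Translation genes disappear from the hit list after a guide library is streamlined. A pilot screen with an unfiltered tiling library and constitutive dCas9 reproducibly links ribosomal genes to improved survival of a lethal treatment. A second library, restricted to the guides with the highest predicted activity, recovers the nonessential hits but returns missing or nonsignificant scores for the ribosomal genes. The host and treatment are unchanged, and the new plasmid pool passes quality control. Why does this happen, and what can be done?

Most likely, selecting for high activity removed the weak guides that made the ribosomal genes measurable, particularly those pairing with the template strand. With constitutive dCas9, strong repression of an essential gene kills or stalls cells as soon as the guide arrives, so those strains are lost before treatment. Template-strand guides repress mildly and do little to most genes, so design tools discard them. Ribosomal genes are so dosage-sensitive that this partial knockdown can be enough, leaving slow-growing cells that survive treatment better. Nonessential genes tolerate strong repression, and plasmid quality control cannot see losses that occur in the screening host.

To check, compare ribosomal guide counts in the plasmid pool and the pretreatment sample. They should be present in the first and scarce in the second. Then split the pilot data by strand. The guides behind the ribosomal hits should mostly be ones the redesign excluded, probably template-strand guides with a modest growth cost. If pretreatment counts are healthy, check instead whether having fewer guides per gene has tripped an analysis filter or reduced statistical power.

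If early dropout is confirmed, I would do the following.

1. Add back the pilot guides that worked, as a small supplementary pool with non-targeting controls. This is the fastest fix because they are already proven in this host.
2. For broader coverage, include a range of strengths for each essential gene, using about ten guides that target the template strand, carry single mismatches or have lower predicted activity.
3. Minimise growth between transformation and treatment, since even partial knockdowns are gradually outcompeted. Sequence a sample taken immediately before treatment and score survival against it, with an untreated outgrowth control.
4. Analyse guides separately by strand and strength, so that absent or inactive ones don't dilute the signal. Where strong guides have vanished, score the template-strand guides as partial loss-of-function alleles, and plot the ribosomal genes as a class against the controls. A flat result is inconclusive, since repression may be too weak. Report genes with too few starting reads as unmeasured rather than as having no effect.

If partial knockdowns prove unstable, move to tightly controlled inducible dCas9, build the library uninduced, and titrate induction for a few generations before treatment. Deeper sequencing alone will not recover strains that have gone.

When validating, measure growth rate and killing over time for individual strains, alongside other slow-growing knockdowns. That distinguishes a specific effect of translation from the general protection that slow growth often provides.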